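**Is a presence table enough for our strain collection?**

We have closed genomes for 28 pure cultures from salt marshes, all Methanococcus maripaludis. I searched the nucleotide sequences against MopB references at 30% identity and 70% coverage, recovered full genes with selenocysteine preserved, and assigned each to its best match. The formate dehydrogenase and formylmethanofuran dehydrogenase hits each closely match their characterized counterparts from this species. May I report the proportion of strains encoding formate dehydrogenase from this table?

**Best answer**

Yes, you can use the assignments you have. Best matches become misleading when the genomes also encode relatives that kept the enzyme's fold but lost its cofactor. For cytoplasmic formate dehydrogenase, the usual culprit is the complex I subunit Nqo3/NuoG, which is common in aerobic bacteria. In a survey containing those organisms, every hit would need its metal ligand checked.

Your genomes, however, all come from pure cultures of Methanococcus maripaludis. This methanogen has no respiratory complex I and no NuoG to be miscounted. Its energy-converting hydrogenases are related to parts of complex I, but they do not contain that subunit. Your search also already separates the formylmethanofuran dehydrogenases using characterized proteins from the same species.

Count the strains with at least one formate dehydrogenase assignment and divide by 28. Count each strain once, even if it has several copies, and give the references and cutoffs in your methods. Describe the result as gene prevalence, since whether a particular strain grows on formate is a question for a culture experiment.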